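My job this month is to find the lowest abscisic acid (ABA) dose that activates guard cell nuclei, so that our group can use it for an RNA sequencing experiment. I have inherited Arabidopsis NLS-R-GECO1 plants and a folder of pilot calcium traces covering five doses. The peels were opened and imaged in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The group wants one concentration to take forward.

Ordinarily I would count peaks against the opening-buffer baseline, but its 20 µM CaCl₂ can itself drive nuclear fluctuations, even alongside 50 mM KCl. An inactive dose could look active, or a weak response could be buried. I need new recordings. I will open stomata in the full recipe, then record five baseline minutes with CaCl₂ omitted and deliver each dose in that same solution. Since evidence for this is limited, I will first run vehicle alone with and without calcium, and confirm that ABA still works without it.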